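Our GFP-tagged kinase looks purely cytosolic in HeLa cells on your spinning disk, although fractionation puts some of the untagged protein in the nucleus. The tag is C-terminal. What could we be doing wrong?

Possibly nothing, since a small nuclear pool is easily missed beside bright cytosol, and fractionation often overstates it. I'd consider these causes in order:

- The nuclear fraction may carry cytosol or attached ER. Blot for tubulin, calnexin and lamin B1, and add a wash with 0.1% NP-40 if it is contaminated.
- The kinase may shuttle, with export dominating. Try 10 to 20 nM leptomycin B for one to three hours. Accumulation supports shuttling, although a negative result only argues against CRM1 export.
- GFP may block import through its size or by masking a signal. Try an N-terminal fusion, unless that end carries a targeting or lipidation signal, or use a small HA tag.
- Overexpression may saturate an import partner. Use five to ten times less plasmid and image the dimmest cells.

The quickest test is to fractionate transfected cells and probe with your kinase antibody, comparing both forms on one blot. If only the untagged protein is nuclear, suspect the construct. If both are and the markers are clean, imaging is probably missing a small pool. Match serum and confluence between experiments, since either can move kinases.

Measure mid-nuclear intensity against untransfected cells, ideally on a point scanner, because spinning disks add haze. If doubt remains, stain the endogenous kinase with a knockdown control.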